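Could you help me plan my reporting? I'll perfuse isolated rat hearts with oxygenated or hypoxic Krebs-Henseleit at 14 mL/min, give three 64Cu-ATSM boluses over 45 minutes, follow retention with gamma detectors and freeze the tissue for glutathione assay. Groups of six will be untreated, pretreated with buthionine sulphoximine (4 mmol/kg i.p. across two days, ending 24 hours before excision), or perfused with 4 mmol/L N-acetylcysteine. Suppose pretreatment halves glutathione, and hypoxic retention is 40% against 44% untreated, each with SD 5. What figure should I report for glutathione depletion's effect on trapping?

The comparison of interest is between pretreated and untreated hypoxic hearts, where retention differs by 40 − 44 = −4 percentage points. With six hearts per group and an SD of 5, the standard error is 5 × √(2/6), or 2.9 points. On ten degrees of freedom, the 95% margin is 6.4 points.

One concern is that glutathione could recover during the 24 hours after dosing, erasing the contrast. However, buthionine sulphoximine inhibits synthesis essentially irreversibly, cardiac glutathione turns over fairly slowly, and the assay measures the very hearts that received tracer. A measured halving shows that the depletion persisted.

A second concern is that the remaining glutathione, roughly in the millimolar range, still exceeds the tracer by many orders of magnitude. Halving it could slow a glutathione-dependent reduction, but would not exhaust the reductant. This limits the conclusion to the depletion achieved, since the experiment cannot show that glutathione is entirely dispensable. It does not bias the measured difference.

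The figure to report is −4 percentage points of hypoxic retention (95% CI −10.4 to +2.4; p ≈ 0.20), equivalent to about 9% lower in relative terms. Suitable wording is that an approximately 50% depletion of glutathione produced no detectable change in hypoxic 64Cu-ATSM trapping, although a reduction of up to about 10 points cannot be excluded. The same bolus and post-injection time should be specified for both groups, with the N-acetylcysteine comparison reported separately.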